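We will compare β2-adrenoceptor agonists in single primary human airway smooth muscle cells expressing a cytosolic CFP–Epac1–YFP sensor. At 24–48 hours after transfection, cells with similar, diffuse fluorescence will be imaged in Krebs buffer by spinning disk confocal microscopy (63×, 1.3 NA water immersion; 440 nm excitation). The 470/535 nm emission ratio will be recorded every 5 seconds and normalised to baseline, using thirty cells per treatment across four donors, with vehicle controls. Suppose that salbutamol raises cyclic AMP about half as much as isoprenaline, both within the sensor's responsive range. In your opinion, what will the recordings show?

Epac sensors were established largely in easily transfected cell lines, and they rely on adequate expression, a freely diffusing cytosolic probe and receptors coupled to adenylyl cyclase. Your primary cells should meet those conditions, since airway smooth muscle has functional endogenous β2-adrenoceptors and you are selecting cells with similar, diffuse fluorescence.

These cells are flat, so I did consider whether a thin confocal section would collect too little light. Noise would have to approach the difference between drugs, which is roughly several per cent to ten per cent of the baseline ratio. With a high-aperture objective and averaging over a cytoplasmic region, frame noise should be roughly one or two per cent, and less across a plateau. The ratio also cancels most thickness variation. Unequal bleaching could add drift, but that should be modest with a spinning disk at five-second intervals, and your vehicle traces will show it.

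I expect both agonists to raise the 470/535 ratio, because cyclic AMP binding opens the sensor and reduces FRET, increasing CFP emission while lowering YFP emission. The rise should begin within tens of seconds and peak or plateau within a few minutes, while vehicle stays near 1.0. Salbutamol should give a clearly smaller rise, about half that of isoprenaline, or somewhat more if the isoprenaline response reaches the flatter part of the binding curve.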